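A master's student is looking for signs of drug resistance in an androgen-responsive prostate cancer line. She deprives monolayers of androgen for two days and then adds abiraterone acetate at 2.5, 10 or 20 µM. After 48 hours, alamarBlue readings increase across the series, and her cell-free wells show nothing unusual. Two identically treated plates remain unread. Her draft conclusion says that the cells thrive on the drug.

Question 1. Measuring DNA on a spare plate is her essential next step. Why?

Answer. DNA estimates cell number independently of dye reduction. In androgen-deprived monolayers, abiraterone acetate and enzalutamide can both brighten wells without adding cells. She should use the other plate for ATP and expect both measures to sit at or just below vehicle.

Question 2. Why do her uneventful cell-free wells fail to support the draft?

Answer. They show only that the drug does not reduce the dye unaided. A change in how actively cells reduce it can appear only where there are treated cells.

Question 3. What should she calculate and conclude?

Answer. She should subtract blanks, scale each measurement to stripped-serum vehicle and find R = relative fluorescence / relative DNA at each dose. Then 100 × (R − 1) is the percentage by which the dye overestimates cell number. Evidence for this effect is limited to two related lines, so she needs independent repeats. If R remains above one and DNA does not rise, she should conclude that reducing activity per unit DNA increased without evidence of growth.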